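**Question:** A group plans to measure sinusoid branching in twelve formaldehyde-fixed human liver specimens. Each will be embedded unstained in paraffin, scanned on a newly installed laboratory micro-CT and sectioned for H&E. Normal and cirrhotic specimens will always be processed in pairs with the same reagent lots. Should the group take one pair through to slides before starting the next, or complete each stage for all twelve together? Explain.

**Model answer:** Batch effects are the obvious objection to working in sequence, but pairing keeps them from being confused with disease. More important is that the measurement relies on an untried instrument separating a specimen from its embedding medium. Where the two differ little in density, boundaries may go undetected however small the voxels are. Wax-filled sinusoids probably suffer in this way. Branching would be underestimated, a real difference between groups could disappear, and batch processing would reveal this only after all the tissue was embedded.

The group should start with one pair. Paraffin can show cellular detail, but laboratories disagree on how well, particularly for liver. They should scan narrow cores for many hours with drift correction and phase retrieval, and verify the slices against the same cores' stained sections.

If sinusoids cannot be followed, they should try freeze-drying, a promising though little-tested way to reveal them. Fixed, unstained tissue is acidified with acetic acid, washed in buffered saline and ultrapure water, dehydrated in ethanol, snap-frozen and lyophilised. After dry scanning, rehydration and paraffin embedding still permit H&E and some immunostaining. Architecture is largely retained, but volume may shrink to about 30%, roughly tripling branch counts per unit volume. They should therefore measure each piece before and after drying, and use one preparation throughout the final comparison.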